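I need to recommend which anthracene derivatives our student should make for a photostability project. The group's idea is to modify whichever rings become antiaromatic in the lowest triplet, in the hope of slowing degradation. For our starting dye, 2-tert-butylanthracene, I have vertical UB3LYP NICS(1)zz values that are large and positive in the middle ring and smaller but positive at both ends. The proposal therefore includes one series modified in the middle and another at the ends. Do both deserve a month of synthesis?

The second series only makes sense on this reasoning if the end rings really are antiaromatic, and these data cannot establish that. For small acenes in T1, I should expect UB3LYP to read about 10–30 ppm more positive than CASSCF with a complete π active space, however good ⟨S²⟩ looks. A strongly antiaromatic ring keeps its label, but a reading near +10 ppm may belong to a nonaromatic one. We could spend a month relieving antiaromaticity that was never there.

Before ordering reagents, I will run triplet-optimized CASSCF-GIAO in Dalton at the ground-state geometry. The active space needs all fourteen π electrons and fourteen orbitals of the core, and 6-311G(d) is a workable basis. I will recognize the state by its symmetry and dominant configurations, since its position in the energy list is unreliable.

Next I will compute NICS(1)zz as −σzz, 1 Å above each ring center, with z perpendicular to the ring and only orbital shielding included. Values well above zero indicate antiaromaticity, values well below indicate aromaticity, and a few ppm either way indicates neither. For reference, ordinary benzene is about −27 ppm.

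If the substituent makes this too expensive, I will set UHF-GIAO beside UB3LYP-GIAO, holding geometry and basis fixed. UHF tends to miss on the aromatic side. I will trust agreement, and report modest values that straddle zero as probably nonaromatic, quoting both. They are not guaranteed limits, and subtracting a standard correction is no substitute because the error varies.

Then I will see whether isotropic NICS(0) and NICS(1) are also near zero for any ring I call nonaromatic, disregarding NICS(0)zz, which may stay high. If a ring is still unclear, I will map isotropic shielding. Strong antiaromaticity would deshield its interior and push weakened bond shielding outward.

The middle series can proceed if its label holds. If the ends prove nonaromatic, or probably so, their series needs another justification. Either way, these labels describe an unrelaxed triplet, and we will still have to measure photostability.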